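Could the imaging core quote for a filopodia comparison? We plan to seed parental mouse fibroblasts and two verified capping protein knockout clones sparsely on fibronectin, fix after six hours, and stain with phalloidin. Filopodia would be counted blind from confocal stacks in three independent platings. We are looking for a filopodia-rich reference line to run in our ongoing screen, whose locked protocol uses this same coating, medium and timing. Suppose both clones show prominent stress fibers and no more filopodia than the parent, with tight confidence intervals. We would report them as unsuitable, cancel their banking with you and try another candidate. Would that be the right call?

Losing capping protein lets barbed ends elongate for longer, so extra filopodia are a reasonable expectation. They are not guaranteed, because fibroblasts may instead direct actin into contractile bundles, particularly on fibronectin. Prominent stress fibers without extra filopodia would therefore be believable in a true knockout.

What matters is whether the comparison could miss a useful reference line. Such a line should exceed the parent by a large margin, perhaps twofold or more. With a few dozen cells per plating and cell-to-cell variation around half the mean, each plating mean would have a standard error near ten percent. Tight intervals across three independent platings would comfortably exclude the required effect. Two verified clones also make failed editing or a clonal peculiarity unlikely, and blind counting limits scoring bias.

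Filopodia are only about 0.1 to 0.3 micrometres wide, but their bundled actin and lengths of several micrometres make them detectable with phalloidin, while stacks capture those above the substrate. Fixation can destroy some, yet it would have to remove at least half of them selectively in the knockouts to conceal a doubling. Structures that fragile would make a poor reference anyway.

The remaining possibility is that the clones produce more filopodia during the first hour of spreading, on another coating or in another medium. That would matter for a general claim about capping protein. It cannot rescue them for a screen locked to the same coating, medium and six-hour timing used here.

The comparison can be quoted as designed, for three lines in three platings. Given the stated result, reporting the clones as unsuitable for this screen, cancelling their banking and trying another candidate would very likely be the right call.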